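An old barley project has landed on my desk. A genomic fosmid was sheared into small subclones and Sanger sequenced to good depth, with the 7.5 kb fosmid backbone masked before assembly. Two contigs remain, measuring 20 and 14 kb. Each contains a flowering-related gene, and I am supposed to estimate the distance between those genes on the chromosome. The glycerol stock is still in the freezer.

I am tempted to blame a barley repeat, but these could be two separately ligated fragments with a whole vector at each boundary. Sanger reads cannot span a backbone either, so masking would hide that arrangement. Even with both vectors, the circle would be a packageable 49 kb. The genes might therefore lie on different chromosomes. Before quoting any distance, I will grow a single colony, sequence it with reads long enough to bridge each backbone, and verify the unmasked assembly with a digest. Only a vector-free join would justify measuring between them.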